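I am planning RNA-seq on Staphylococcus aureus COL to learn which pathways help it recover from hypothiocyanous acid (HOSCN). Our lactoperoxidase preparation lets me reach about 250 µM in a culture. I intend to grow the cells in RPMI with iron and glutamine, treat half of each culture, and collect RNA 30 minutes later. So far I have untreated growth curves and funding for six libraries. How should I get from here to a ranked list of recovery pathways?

The usual approach is to choose RPMI because it has little reduced thiol to consume the oxidant, then go straight to sequencing. However, COL is more sensitive to HOSCN in LB. Expect about 135–250 µM to stall it for one to two hours in LB, while even 250 µM does little in supplemented RPMI. Your cells could have no arrest to recover from, so establish one in LB first.

1. Make fresh HOSCN and filter out the lactoperoxidase. Measure bleaching of 2-nitro-5-thiobenzoate in a 1 cm cuvette, and calculate molarity as ΔA412 × dilution factor / (2 × 14,150).
2. Grow three independent LB cultures to an OD540 of 0.5 and divide them. Use that density every time, since the cells detoxify HOSCN.
3. Give single doses of about 0, 95, 135, 175, and 250 µM, equalizing volumes with buffer.
4. Record OD for about four hours so that you see growth resume.
5. Select a dose whose delay clearly outlasts your harvest time. For 30 minutes, about 175 µM should suit.
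6. Plate before treatment and at harvest. Viable counts should not fall, and regrowth alone cannot rule out partial killing.
7. Check the HOSCN reductase gene *merA* before making libraries, expecting roughly 30-fold induction by Northern blot.
8. Sequence the three treated and control pairs, test differential expression with culture as a blocking factor, and rank pathways by enrichment. Here *merA* should rise around 100-fold.

If host-like conditions are essential, first try 250 µM from one batch in both media. A delay only in LB points to the medium, while no delay in either means you should check the stock. Cells that keep growing in RPMI may still change their transcription.

The medium effect is unexplained, and the evidence covers only COL up to 250 µM. Titrate again if you change strain, density, or medium.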